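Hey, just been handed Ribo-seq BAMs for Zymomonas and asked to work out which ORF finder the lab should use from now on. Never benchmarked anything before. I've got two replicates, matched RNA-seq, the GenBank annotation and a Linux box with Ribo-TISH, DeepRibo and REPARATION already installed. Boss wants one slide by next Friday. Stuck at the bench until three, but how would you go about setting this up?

I'd run all three on each replicate, score them against the same set of translated genes, and pick the one that recovers most at a similar false positive rate. Count a gene as recovered only when the call is roughly the right length. Ribo-TISH was designed for eukaryotes and often reports short fragments inside bacterial genes, which would pass if you accepted any overlap or a shared stop. Expect DeepRibo or REPARATION to lead.

1. At three, check that the BAMs and annotation use the same assembly and sequence names, including plasmids. Check strandedness, read lengths, rRNA content and the average profile around start codons.
2. Get one replicate through each tool, since input formats usually take the most time. Ribo-TISH needs a GTF and alternative starts enabled, DeepRibo needs coverage tracks and its pretrained model, and REPARATION needs a protein database. Match start codons and minimum length where possible, and otherwise keep the defaults.
3. Define your reference before viewing predictions. Reasonable starting positives are annotated genes with at least 30 footprints and 10 RPKM in both replicates. For approximate negatives, use genes with good RNA-seq coverage but almost no footprints, supplemented with ORFs in noncoding RNAs.
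4. Require the call and CDS to cover at least 70% of each other, a convention that tolerates moderately different starts. Use `bedtools intersect -u -s -f 0.7 -r -a positives.bed -b calls.bed | wc -l`, and likewise for negatives. Also report `-f 0.01` and `-f 0.9`, and look for fragments in IGV if recall drops steeply. To confirm frame, additionally require a shared stop, and score start agreement separately. Check whether each tool includes the stop codon, because a 3 nt offset can wipe out your stop matches.
5. Calculate precision and recall across score thresholds, plus replicate agreement and runtime. Report proteins under 100 amino acids separately, as tools often struggle there. Keep unannotated calls as their own category, since some will be real.
6. Inspect about 20 randomly chosen novel calls per tool in IGV. As an extra control, run the RNA-seq through each tool if the read lengths allow, since confident calls there suggest it is responding to transcription alone.

Aim to finish the runs by Tuesday. On the slide, make your recommendation the title, with precision-recall curves at 70% overlap and a small table of the other measures below. If two tools tie, choose the easier one to maintain, or use their overlap when picking candidates for bench validation.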